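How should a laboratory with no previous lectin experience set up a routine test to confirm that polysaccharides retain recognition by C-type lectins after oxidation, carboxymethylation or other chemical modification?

Use a competitive plate assay that compares each modified polysaccharide with its parent in solution, because modification changes adsorption to plastic and makes direct coating misleading. Buy the lectin relevant to your application, such as DC-SIGN-Fc or MBL for mannans, and confirm that it recognizes the parent.

For mannose-binding lectins, coat high-binding plates overnight with yeast mannan at 10 to 50 µg/mL and block with 1% BSA. Use TBS at pH 7.4 with 5 mM CaCl2 and 0.05% Tween throughout binding, washing and detection. Titrate the lectin from 0.03 to 3 µg/mL and choose a concentration giving about half the maximum signal.

Preincubate it for 30 minutes with duplicate threefold sample dilutions from 500 µg/mL downward, then transfer to the plate for two hours. Wash and detect with suitable HRP-linked antibodies and TMB. Include parent, mock-treated polymer, no-inhibitor, no-lectin and 10 mM EDTA controls. Dectin-1 is calcium independent, so use a beta-glucan coating and laminarin inhibition for that receptor.

Report the IC50 relative to the parent on the same plate, over three days. Within twofold to threefold is a reasonable starting criterion for retention. Dialyze samples, correct for moisture, and check size by SEC, since chain cleavage also lowers potency. Freeze single-use aliquots of lectin and parent.

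Before failing a carboxylated sample, retest it and its parent with 30 and 100 mM CaCl2 throughout, and report all levels. With MBL and oxidized mannan, 5 mM can exaggerate the loss, and extra calcium can reverse part of it. Other pairs may not behave this way. For physiological relevance, also measure near 1.2 mM.

Choose SPR or BLI when you need kinetics, and a cell assay when uptake or signaling matters.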